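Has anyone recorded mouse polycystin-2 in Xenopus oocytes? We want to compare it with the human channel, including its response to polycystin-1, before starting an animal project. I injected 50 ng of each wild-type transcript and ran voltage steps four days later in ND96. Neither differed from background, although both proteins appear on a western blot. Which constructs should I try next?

Stay with your present constructs, inject about 90 ng, and leave the oocytes until day 7. More RNA by itself is unlikely to help, since wild-type polycystin-2 can remain invisible at that dose on days 3–5 before becoming measurable, with no partner required.

You may be advised to use F604P or its mouse equivalent. Its problems go beyond altered gating. Polycystin-1 fitted with an immunoglobulin kappa signal peptide approximately doubles wild-type current but reduces inward current through F604P, so your comparison could get the direction of regulation wrong.

Also replace ND96 during recording with buffered 100 mM NaCl lacking added calcium, because millimolar calcium reduces the signal. Clamp at −50 mV and measure at the end of 400 ms steps between −100 and +100 mV.

The recipe originates in one lab, and I would not assume it transfers between species. Test 30–120 ng of each transcript, with spares and week-old water controls. To distinguish channel activity from leak, check for suppression by 1:1 co-injection of D643K or the corresponding mouse pore mutant.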